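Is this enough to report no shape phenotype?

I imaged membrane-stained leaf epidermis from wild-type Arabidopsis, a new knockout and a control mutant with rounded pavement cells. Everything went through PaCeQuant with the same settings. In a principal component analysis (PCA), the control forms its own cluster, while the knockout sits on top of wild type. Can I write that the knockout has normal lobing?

Best answer: Your table contains only the cells that the software managed to segment, and large, highly lobed cells can be the ones it loses. That would pull a more-lobed knockout toward wild type while leaving your rounded control distinct. Testing individual features or adding images would inherit the same bias.

Overlay the outlines on your images and count missed or split cells in each genotype. Then, most importantly, take a sample the software did not choose. Draw a diagonal across each field and, blind to genotype, outline every complete, in-focus cell touching it in ImageJ. Measure area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). The last two generally fall as lobing increases.

Since diagonals favor big cells, compare detected with missed cells inside that sample. Estimate knockout minus wild type by both methods, with plants as replicates. If detection depends on shape or the estimates disagree, use your own outlines. Write "normal lobing" only if their confidence interval excludes a meaningful change.

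Evidence for this bias is limited, and your knockout may well prove normal.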